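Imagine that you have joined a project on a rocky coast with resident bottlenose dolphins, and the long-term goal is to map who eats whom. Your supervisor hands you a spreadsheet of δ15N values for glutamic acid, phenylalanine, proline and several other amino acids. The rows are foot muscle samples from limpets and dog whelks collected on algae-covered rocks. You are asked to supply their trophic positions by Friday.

The tissue here comes from molluscs in an algal food chain, and that settles which equation you need. Had it been dolphin skin, you would worry that glutamic acid and phenylalanine separate too little at each step, dragging the estimates down. You might then try proline, with TP = 1 + (Pro − Phe − 3.1)/4.5, testing it on known diets first because its record across labs and species is uneven.

Marine snails give you no such reason to switch. So remove any poorly reproducible peaks and use the ordinary equation, TP = 1 + (Glu − Phe − 3.4)/7.6. Subtracting phenylalanine removes the local nitrogen baseline. Subtracting 3.4 removes the gap already present in algae. Dividing by 7.6 counts the feeding steps, and adding one counts the algae themselves.

Carry through the uncertainty in your measurements and in both constants, then ask whether the answers make biological sense. Limpets graze, so expect about two. Dog whelks eat mussels and barnacles, so expect around three. Those standard estimates are what you hand in.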